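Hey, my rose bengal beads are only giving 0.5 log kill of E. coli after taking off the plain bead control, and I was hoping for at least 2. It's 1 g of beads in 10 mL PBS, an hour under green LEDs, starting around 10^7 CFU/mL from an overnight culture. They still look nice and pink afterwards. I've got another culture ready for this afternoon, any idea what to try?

My best bet is poor contact between the beads and the cells. Singlet oxygen travels only a few hundred nanometres at most in water, and E. coli's negatively charged outer membrane makes it a tough target for anionic rose bengal. The pink colour makes severe bleaching unlikely, though it doesn't prove activity.

This afternoon, wash the cells twice in PBS, since leftover broth quenches singlet oxygen, and start at 10^5 to 10^6 CFU/mL. Use 1 g of beads in 3 to 5 mL, in a shallow dish, rocking enough to keep the beads moving. Light dose is the next suspect, so bring the LEDs closer, keep the liquid below about 30 °C, and sample at 0, 60 and 120 minutes. If you have a meter, 10 to 20 mW/cm² is a reasonable target. Plate 100 µL neat as well as your dilutions so you can see a larger kill.

Run both plain and dyed beads, lit and dark. Plain beads may capture cells that dyed ones don't, so if your control loss was sizeable, subtracting it could hide some kill. Take the lit minus dark log reduction for the dyed beads, and subtract only the same difference for the plain ones.

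Alongside that, run cells with 10 µM free rose bengal. Good kill there points to the beads or contact, while poor kill suggests too little light or a tolerant culture. Overnight cells are tougher, so if time allows, dilute some 1:100 now and grow for two to three hours.

For the best chance of a big jump today, add a dish with 50 to 100 mM potassium iodide, which strongly boosts rose bengal killing through reactive iodine species. Give it its own controls, quench samples with thiosulfate, and report it separately because the mechanism changes.

If the beads still do little, illuminate them in about 100 µM uric acid and follow the supernatant at 292 nm. Little loss compared with plain beads suggests buried or aggregated dye, so try a lower, surface-bound loading. Rapid loss means they work, and I'd move to a cationic bead surface to draw the cells in.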